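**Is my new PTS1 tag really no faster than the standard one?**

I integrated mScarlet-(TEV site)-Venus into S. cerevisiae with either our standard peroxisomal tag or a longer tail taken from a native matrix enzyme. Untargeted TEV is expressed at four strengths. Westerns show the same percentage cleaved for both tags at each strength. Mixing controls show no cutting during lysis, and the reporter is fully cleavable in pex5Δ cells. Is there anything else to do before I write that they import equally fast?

**Best answer**

Image the mScarlet and compare how much lands in peroxisomes before you call it a tie. Red in the cytosol lost its tag before import, while red in puncta got in first, even if it was cut later.

That later cutting is what can spoil a Western. TEV likely hitches a ride on the folded reporter, so one tag could deliver ten times as much uncut protein and still give the same bands. The hitchhiking itself is unproven, but neither of your controls tests for cleavage inside the organelle.

With reporter levels equal, make sure your protease series spans around a hundredfold, and add a no-TEV strain. On a confocal, Venus should always form dots, and so should mScarlet without TEV. Pick one strength where both tags show measurable red in dots and cytosol. Segment on Venus, subtract background, and take B = mean dot red/mean cytosolic red. The fraction that beat the protease is roughly Bv/(Bv + 1 − v), with v ≈ 0.0085 as the peroxisomes' share of cell volume. Choose the higher scorer and verify it on your own cargo.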